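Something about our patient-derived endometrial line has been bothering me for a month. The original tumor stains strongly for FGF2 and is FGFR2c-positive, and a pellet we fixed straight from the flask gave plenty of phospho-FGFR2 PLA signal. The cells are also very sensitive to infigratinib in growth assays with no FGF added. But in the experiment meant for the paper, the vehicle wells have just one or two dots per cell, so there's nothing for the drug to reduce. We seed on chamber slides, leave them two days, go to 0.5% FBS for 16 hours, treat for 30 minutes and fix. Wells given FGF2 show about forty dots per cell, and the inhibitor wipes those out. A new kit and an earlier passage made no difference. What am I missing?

My best bet is the 16 hours in 0.5% FBS. The cells' own FGF2 production can depend on serum, so starvation can interrupt the loop you want to measure. Your flask pellet and growth assays presumably both had full serum. Changing medium also removes accumulated FGF2. The forty dots with added FGF2 show that the receptor, drug and PLA work, but bypass the cells' own supply.

Run these conditions together, each with vehicle and infigratinib, keeping an FGF2 positive control:

1. Repeat your current routine as the reference.
2. Skip starvation. Grow cells to flask-like density and leave their complete medium (10% FBS) unchanged for 48 to 72 hours. Spike in the drug from a small concentrated volume for 30 minutes, then fix promptly. I expect this to be your paper experiment.
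3. Starve as usual, then give flask-conditioned medium for 15 to 30 minutes. Rescue points to a secreted factor.
4. Starve, then give fresh complete medium for the same time. Equal rescue here points to serum itself.

Some lines keep their FGF loops running without serum, so check yours by staining untreated starved and unstarved wells for FGF2 at matched density.

If only the unstarved wells work and FGF2 falls with starvation, lost production is the likely cause. If staining holds, consider density or matrix-bound FGF2, since FGF2 transfers poorly in medium. If none work, treat in the flask and compare pellets, including single-antibody controls to check that the original signal was specific.

Once the baseline is back, use FGF2 neutralization to identify the ligand and knockdown to show that it's autocrine, since serum can also supply activating factors.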